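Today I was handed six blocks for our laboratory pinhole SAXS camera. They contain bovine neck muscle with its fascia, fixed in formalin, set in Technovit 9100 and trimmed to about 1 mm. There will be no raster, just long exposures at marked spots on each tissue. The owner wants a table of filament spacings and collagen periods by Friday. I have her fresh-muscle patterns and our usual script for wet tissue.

My instinct is to use the fascia as the dependable signal, but toughness says nothing about surviving this resin. Nor can I reason from ethanol-only tissue, where the muscle peaks are the ones lost. After Technovit, collagen orders may be wholly absent while the myofibrils still diffract. That belongs to the specimen, so it applies on our camera too.

The wet-tissue windows have to move. I will divide her fresh (1,0) and (1,1) positions by 0.7, which puts them about 1.4 times higher, around 0.25 and 0.43 nm⁻¹. After refining on summed equatorial sectors, I will fit two Gaussians and a background at each spot, allowing broad widths. I want a position ratio near √3 and intensity across the fibre axis before tabulating 2π/q as an embedded spacing.

For the fascia, I will add the meridional frames and look for orders of a 64–67 nm repeat. Without them, my entry will read "period not measurable", which does not mean collagen is absent.

Support for these numbers is slim, so I will try one block first.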